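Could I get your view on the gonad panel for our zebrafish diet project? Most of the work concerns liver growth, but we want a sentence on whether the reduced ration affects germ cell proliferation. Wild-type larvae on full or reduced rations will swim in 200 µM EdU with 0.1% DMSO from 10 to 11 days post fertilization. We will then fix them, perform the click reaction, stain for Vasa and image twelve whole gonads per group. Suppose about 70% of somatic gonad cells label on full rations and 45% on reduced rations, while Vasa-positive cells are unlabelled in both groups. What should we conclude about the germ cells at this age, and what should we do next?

The somatic labelling tells me that EdU entered the larvae, reached the gonad and was detected by a working click reaction. It is tempting to treat that as a positive control for the germ cells too. Yet a complete blank after 24 hours, even on full rations, is surprising at an age when I would expect at least some germ cells to be dividing as the gonad expands.

Sampling seems an unlikely explanation, since twelve whole gonads and a day of exposure should catch even a modest cycling fraction. Copper in the click reaction can damage epitopes, but Vasa staining evidently survived. Poor reagent penetration is also unconvincing when a much larger antibody reached the same cells. DMSO at 0.1% is unlikely to arrest one lineage, and the ration cannot explain a blank shared by well-fed fish.

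That leaves EdU itself, which reports DNA synthesis only after a cell imports it and phosphorylates it through the thymidine salvage pathway. Germ cells that rely on newly made thymidylate, or take up little nucleoside, could replicate without labelling. Their somatic neighbours cannot control for that. EdU can also stall replication, although cells stalled by incorporation should usually retain some signal. I cannot establish a mechanism from these images, but failed labelling and true quiescence would look identical.

Increasing the dose or switching to BrdU would keep the same dependence on salvage. I need evidence of division that requires no supplied nucleoside. Phospho-histone H3 provides that, and because mitoses are brief and germ cells few, total germ cell counts over several days would give it necessary support.

I would conclude only that germ cells did not detectably incorporate EdU, and make no claim of quiescence or diet insensitivity. I suspect a germ-cell labelling failure, though that is unproven. Next, stain EdU-free siblings on both rations for Vasa and phospho-histone H3 at 10, 12 and 14 days, scoring mitotic and total germ cells per gonad.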